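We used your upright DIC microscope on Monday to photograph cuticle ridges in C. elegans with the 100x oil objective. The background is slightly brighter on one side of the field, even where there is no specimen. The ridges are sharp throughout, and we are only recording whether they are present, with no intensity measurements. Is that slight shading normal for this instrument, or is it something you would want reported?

Slight shading across the field is normal in DIC and doesn't need reporting. The prisms often produce a gentle brightness gradient, and with sharp ridges throughout, your images are fine for scoring presence or absence.

For a more even background next time, set Köhler illumination at 100x and adjust the DIC bias slightly. Do let us know if you ever see a hard dark edge or lose contrast.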